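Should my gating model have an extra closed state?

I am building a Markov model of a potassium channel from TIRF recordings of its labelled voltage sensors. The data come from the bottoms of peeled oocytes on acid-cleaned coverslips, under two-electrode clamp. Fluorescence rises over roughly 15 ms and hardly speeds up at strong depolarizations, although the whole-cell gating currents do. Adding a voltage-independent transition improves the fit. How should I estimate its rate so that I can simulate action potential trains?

Hold off on that state until you know the voltage at the membrane you imaged. Your currents mostly report membrane exposed to the bath, whereas your photons come from membrane sealed against glass. The latter charges through a very thin saline film, which can take on the order of 10 ms. A model will absorb that delay as a voltage-independent step and carry it into every simulated spike.

Collect the kinetics again with a hydrated polymer spacer that lets current under the cell yet fits within TIRF's roughly 100 nm reach. Incubate cleaned coverslips for 30 minutes in saline containing about 8.6 mg/mL polyethylenimine of molecular weight 750,000. Wash well with saline and add the oocyte without letting the surface dry. Its positive charge is no reason to substitute albumin, which discourages adhesion but provides hardly any clearance.

Next, record di-8-ANEPPS step responses from the underside, and fit only transitions several times slower than those. The coating has not been shown to deliver submillisecond control, so take faster rates from cut-open voltage-clamp fluorimetry. Keep the extra state only if the new data still require it.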